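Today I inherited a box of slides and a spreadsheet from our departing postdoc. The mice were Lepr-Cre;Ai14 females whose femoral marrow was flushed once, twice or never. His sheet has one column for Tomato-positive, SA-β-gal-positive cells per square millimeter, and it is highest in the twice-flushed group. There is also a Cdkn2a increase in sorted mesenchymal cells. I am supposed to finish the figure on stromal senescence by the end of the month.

What does that column actually contain? Tomato records ancestry, so any stromal cell that turned into fat after flushing is still in there. After two injuries I would expect adipocytes to account for most of the staining, although the support for that is narrow enough that I must check. His qPCR won't help me, since the sort would have discarded most mature adipocytes and kept a mixture of other cells.

I'll have to rebuild the sheet. I'll pair SA-β-gal with perilipin and LepR antibody, do the same for p16, and use z-stacks to avoid crediting a fat cell's nucleus to its neighbor. Each mouse gets three rows: adipocytes, LepR-positive stroma without perilipin, and other Tomato cells. Each row gets cells per area, positives per area, its fraction of all positives, and its own percentage positive.

If fat cells multiply while the stromal percentage stays at control levels, the figure needs a different heading. Meanwhile, my draft legend will say that senescence-associated markers increased in the Lepr lineage, probably in adipocytes.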